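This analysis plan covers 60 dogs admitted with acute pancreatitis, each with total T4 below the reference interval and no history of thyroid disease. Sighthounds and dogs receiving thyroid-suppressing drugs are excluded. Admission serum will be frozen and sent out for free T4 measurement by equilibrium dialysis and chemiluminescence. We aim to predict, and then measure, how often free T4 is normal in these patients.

Every enrolled dog has low total T4. The familiar figure of over 80% normal free T4 includes sick dogs with normal total T4, whose free T4 is nearly always normal, so pooled results overstate performance in our population.

1. We will first request the laboratory's results for sick euthyroid dogs with low total T4 and comparable illness severity, obtained with its current kit and reference interval.

2. If only pooled results exist, we will estimate the normal proportion as p = 1 − f/t, where f and t are the fractions with low free and low total T4. This assumes that low free T4 occurs only with low total T4 and that high results are rare.

3. Without local data, we will predict 41% to 97% normal by dialysis, or roughly 25 to 58 dogs. The evidence is limited, comes largely from moderate to severe illness, and differs between laboratories for unknown reasons. We will check our prediction with pilot samples.

4. Because measurement conditions can greatly change the proportion, we will use one laboratory, one kit per method and one thaw, and record storage times.

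5. We will retest two to four weeks after discharge and confirm euthyroidism by normalisation after recovery. Low admission results will not establish hypothyroidism. Unconfirmed dogs will be reported separately.

6. We will calculate the normal proportion from one admission sample per confirmed euthyroid dog, with an exact binomial interval.

7. We will multiply the lower reference limit by the assay's coefficient of variation near that limit. Smaller shortfalls, typically under about 1 pmol/L, will be marked borderline.

8. Both methods will test the same aliquot, with neither presumed superior. We will report classification agreement alongside Bland-Altman limits, because negligible mean bias can conceal conflicting individual results.

This design cannot assess sensitivity for true hypothyroidism.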